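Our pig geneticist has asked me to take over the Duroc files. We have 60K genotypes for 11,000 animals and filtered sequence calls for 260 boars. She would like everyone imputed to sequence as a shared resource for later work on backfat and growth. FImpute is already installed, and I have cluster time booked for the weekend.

It's tempting to queue everything now, but I could spend next week hunting for a few megabases that stopped a chromosome. FImpute can give up where sequence variants pile up and chip coverage thins out. Sheep have such a spot at 70–74 Mb of chromosome 10 on OAR 3.1. Those coordinates mean nothing for pigs, and I don't know that pigs will fail likewise, so I need my own survey.

Today I'll bin both site lists at 1 Mb, divide each count by its chromosome's median, and note bins with scant chip coverage, putting those with surplus variants first. Should a job collapse, I'll excise its top-ranked block from the boar reference, the chip animals and the map, number the markers afresh, and relaunch.

The other noted bins get a warning column, since they may yield bad genotypes without any error message. To measure that, I'll leave out a fifth of the boars at a time, reduce them to 60K, and impute them back. Users should doubt signals from bins correlating under about 0.7 and treat excised blocks as unexamined.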